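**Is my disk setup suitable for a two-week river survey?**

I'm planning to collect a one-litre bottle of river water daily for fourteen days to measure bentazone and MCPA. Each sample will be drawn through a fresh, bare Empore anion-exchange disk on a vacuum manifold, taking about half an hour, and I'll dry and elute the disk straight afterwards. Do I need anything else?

Your setup is fine. The durability concern with these disks applies when they stay in river water for around a week, after which bare ones can start to weaken, at least anecdotally in the laboratory. That is one reason to cover passive samplers with a polyethersulphone membrane. Although your survey lasts two weeks, each disk meets the water for just thirty minutes, so it needs no protective cover. Condition the disks normally, include your usual blanks and recovery spikes, and run the extractions as you describe.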